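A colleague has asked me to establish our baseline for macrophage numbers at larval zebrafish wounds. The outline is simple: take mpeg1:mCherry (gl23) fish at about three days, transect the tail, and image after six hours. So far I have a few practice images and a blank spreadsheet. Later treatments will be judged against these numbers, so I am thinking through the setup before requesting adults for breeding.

I should put mpx:GFP (i114) into these fish and treat every uniformly two-colored cell as a neutrophil. Otherwise the neutrophils that gl23 also labels will enter my macrophage baseline, raising it by maybe a third.

My sheet needs three columns, filled in from single slices: red-only (R), green-only (G), and both colors filling one outline (D). Green inclusions alone do not move a cell out of R. Macrophages equal R, and neutrophils equal G + D. Evidence for the size of the error is sparse, so I will calculate D/R to learn my own overcount.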